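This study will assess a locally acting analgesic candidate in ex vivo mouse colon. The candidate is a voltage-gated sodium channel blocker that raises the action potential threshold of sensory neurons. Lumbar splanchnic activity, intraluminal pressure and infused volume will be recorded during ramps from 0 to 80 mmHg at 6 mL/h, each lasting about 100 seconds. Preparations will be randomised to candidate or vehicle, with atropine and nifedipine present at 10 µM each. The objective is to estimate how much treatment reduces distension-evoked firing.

The standard ramp will serve as the test stimulus. Its suitability depends on the drug's mechanism. Brief ramps can miss inhibitors of neuropeptide release or signalling, because substance P contributes detectably only under stronger conditions, such as a slow distension to 120 mmHg. This candidate acts on spike generation, which every evoked response requires, so that concern does not apply.

The analysis will proceed in seven steps.

1. An analyst unaware of allocation will confirm that the last two pretreatment responses are stable. Preparations with leaks or drifting responses will be excluded under criteria fixed before recording begins.
2. Spikes will be detected with one threshold per preparation, held constant throughout. Resting firing will be the mean rate in the minute before each ramp.
3. Firing will be averaged in 5 mmHg bins and expressed as 100 × (firing − resting firing) / (peak increase during the final pretreatment ramp).
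4. The primary outcome will be the area under this curve from 0 to 80 mmHg, measured after the same exposure time in both groups. Each mouse will contribute one value.
5. Groups will be compared with Welch's t test, and the difference will be reported with its 95% confidence interval. The vehicle group will account for any decline with time or repeated distension.
6. Peak firing and resting firing will be secondary outcomes. Full pressure-response curves will be plotted to show where any separation occurs.
7. Pressure-volume curves will be compared to establish whether treatment altered compliance.

A smaller response with unchanged compliance will be read as inhibition of afferent firing, consistent with reduced excitability. An interval that excludes a worthwhile reduction will be read as a lack of useful activity at the tested concentration, while a wide interval will be reported as inconclusive.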